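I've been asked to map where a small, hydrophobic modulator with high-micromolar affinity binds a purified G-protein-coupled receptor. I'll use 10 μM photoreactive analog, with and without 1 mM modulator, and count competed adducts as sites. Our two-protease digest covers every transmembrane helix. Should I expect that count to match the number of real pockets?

The usual fear is losing greasy peptides, but the digest covers all the helices. What bothers me is that a single yes-or-no result decides membership. Whenever some true members lack the qualifying trait, the tally comes up short. Malaria work has an example: insisting that the red-cell adhesion protein be transcribed only in adhesive parasites can exclude the right protein, because the others transcribe a little too.

My qualifying trait is protection, so I should be ready for an undercount. A genuine channel site can keep its label against a 100-fold excess, perhaps because the probe outbinds the parent or sits beside it. That rests on little evidence, and I can only suspect it for this receptor.

I'll run 3, 10, 30 and 100 μM probe and compare curve shapes. Protected sites that label early go first. Unprotected ones that saturate stay unresolved, and I'll retest competition at the lowest measurable probe concentration. If simulations or functional data support a pocket within two helical turns, I'll mutate its lining and test modulation.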